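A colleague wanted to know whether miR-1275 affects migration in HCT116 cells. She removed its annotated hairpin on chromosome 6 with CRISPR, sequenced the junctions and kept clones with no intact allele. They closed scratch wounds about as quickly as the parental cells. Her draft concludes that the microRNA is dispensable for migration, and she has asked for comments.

Measure mature miR-1275 in the clones and parental cells, using a synthetic pool without the target as a blank. Genotyping cannot show that the RNA is gone, because its sequence also occurs in transcribed ribosomal repeats largely missing from older assemblies. Search a telomere-to-telomere assembly with the mature sequence to list possible sources. Those repeats need not yield mature RNA, and the deletion may well have removed it all. Findings differ among labs, so check these cells. If substantial RNA remains, normal migration does not show that it is dispensable.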